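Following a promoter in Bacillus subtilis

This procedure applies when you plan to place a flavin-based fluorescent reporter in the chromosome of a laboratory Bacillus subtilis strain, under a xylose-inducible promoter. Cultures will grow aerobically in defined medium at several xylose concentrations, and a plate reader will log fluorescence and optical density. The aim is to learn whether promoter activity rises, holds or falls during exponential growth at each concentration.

The choice of protein and an independent benchmark matter most, because a slope in fluorescence/OD can come from the reporter. In E. coli in minimal medium, EcFbFP and PpFbFP driven by a strong plasmid T5 promoter lose signal per OD throughout exponential growth, while iLOV and YFP stay close to constant. A single reporter's curve can therefore suggest a shutdown that another would not show.

1. Use iLOV for any new flavin construct. The decline is not established for Bacillus or chromosomal reporters, but iLOV avoids it where it is known and is the sensible first choice. If you already have an EcFbFP or PpFbFP strain, take it through the comparison below.

2. Make a GFP or YFP benchmark with the same promoter, integration vector, locus and parent strain. Matching these leaves the reporter as the only difference.

3. Grow replicate wells of the flavin strain, the benchmark and the nonexpressing parent on one plate. Use the intended medium and every planned xylose level, so that the comparison applies to your experiment.

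4. Keep the plate well aerated, since GFP and YFP need oxygen to mature.

5. Record OD and both fluorescence channels. Suitable flavin settings are 450 nm excitation and 495 nm emission.

6. In each channel, calculate corrected signal = reporter strain's fluorescence/OD minus parent strain's fluorescence/OD. This removes the cells' own glow.

7. Compare trends within exponential growth, for example at OD 0.4 to 0.8. Nearer stationary phase, shifting oxygen levels can make the benchmark unreliable.

8. If the trends agree, keep the reporter and interpret the curve as promoter activity. If only the EcFbFP or PpFbFP signal falls, rebuild with iLOV and repeat. If iLOV disagrees with the benchmark, measure mRNA and use that to decide what the promoter is doing.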